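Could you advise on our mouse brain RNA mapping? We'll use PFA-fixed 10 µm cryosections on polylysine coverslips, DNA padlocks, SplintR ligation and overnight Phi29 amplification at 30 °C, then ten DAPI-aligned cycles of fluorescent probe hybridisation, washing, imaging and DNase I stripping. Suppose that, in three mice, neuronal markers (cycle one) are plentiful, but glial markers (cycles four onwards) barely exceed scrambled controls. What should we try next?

What makes a spot here? A fluorescent oligo binds a rolling-circle product, so the signal needs that product to survive, and it is made of DNA. DNase I digests both single- and double-stranded DNA, so a treatment that removes the probes will also destroy their binding sites. By cycle four there have been three digestions. Even if each spared a generous 20%, less than 1% would remain.

If the amplicons were gone, I'd see apparently perfect stripping, followed by autofluorescence and stray probe at scrambled-control levels. That matches the result, and it would look just like absent glial RNA. DAPI might fade too, although enough fixed chromatin could survive for alignment.

Could the glial padlocks simply be poor? Marker class is confounded with cycle, so I can't exclude that, but glia are plentiful and the same chemistry works for neurons. Failure of the whole glial set is much less likely. Could repeated washing shift or detach amplicons? These large, entangled products usually stay put in fixed tissue, so I'd expect only modest losses from that.

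I'd replace DNase I with formamide stripping, starting at roughly 60 to 70% and imaging afterwards to confirm probe removal. This needs fresh sections, because the digested amplicons can't be recovered. In a pilot, I'd read glial markers first and re-probe one neuronal marker after each strip, comparing both methods. I expect plentiful glial spots in cycle one, with the repeated neuronal signal collapsing after DNase and persisting after formamide.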